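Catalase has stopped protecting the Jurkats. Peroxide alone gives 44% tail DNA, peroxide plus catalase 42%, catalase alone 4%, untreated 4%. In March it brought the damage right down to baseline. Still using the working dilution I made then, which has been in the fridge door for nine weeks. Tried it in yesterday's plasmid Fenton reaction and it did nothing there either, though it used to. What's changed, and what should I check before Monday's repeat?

Your catalase working dilution has almost certainly lost its activity. Dilute catalase keeps poorly, and nine weeks of temperature swings in a fridge door is plenty to finish it. Failure in the plasmid reaction too points to the enzyme, while your controls show that the cells are healthy and the peroxide still works.

To confirm, add about 10 µL to 100 µL of 3% peroxide, alongside a fresh dilution at the same nominal concentration. Active enzyme should bubble promptly. For a number, follow about 10 mM peroxide in 50 mM phosphate, pH 7, at 240 nm, where absorbance should fall steadily from roughly 0.44. If the fresh dilution also fails, open or borrow another vial, so test before the weekend.

On Monday, dilute from powder or concentrated stock that morning and keep it on ice. If the stock is a crystalline suspension, mix it first because the enzyme settles, and don't freeze it. Use your March concentration, or around 500 U/mL, and add it before the peroxide. Keep the same four groups, adding boiled catalase plus peroxide if you want to show that protection is enzymatic. I'd expect tail DNA to return to near 4%.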